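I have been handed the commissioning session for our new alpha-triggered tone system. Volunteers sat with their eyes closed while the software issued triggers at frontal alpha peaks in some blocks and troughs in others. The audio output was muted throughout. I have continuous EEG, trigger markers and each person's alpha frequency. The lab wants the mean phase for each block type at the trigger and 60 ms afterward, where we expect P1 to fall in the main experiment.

A rushed analysis of a session with audible tones could wrongly report that targeting had failed. After zero-phase filtering, conditions that are correctly opposite at onset can look almost aligned 60 ms later, probably because the filter carries the later evoked response backward. That would call for a causal estimate, using only samples up to the time of interest.

But these triggers were muted. Nobody heard a tone, so there is no auditory response to leak, and I can use the ordinary pipeline.

I will band-pass the continuous EEG forward and backward from 0.75f to 1.25f, where f is the person's alpha frequency, apply the Hilbert transform, and read the angle at each marker and 60 ms later. Then I will take circular means by block type. For accuracy at the trigger, I will average exp(i × (measured − target)) in radians, taking its angle as bias and its length as consistency.

At 10 Hz, both means should advance by about 216° and remain roughly opposite. I will revisit the choice of filter when we turn the sound on.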